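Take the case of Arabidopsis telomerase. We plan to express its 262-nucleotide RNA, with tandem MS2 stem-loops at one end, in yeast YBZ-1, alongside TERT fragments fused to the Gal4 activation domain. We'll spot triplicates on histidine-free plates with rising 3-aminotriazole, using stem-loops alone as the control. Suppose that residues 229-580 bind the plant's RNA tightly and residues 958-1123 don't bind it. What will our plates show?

The detail to notice is that the RNA carries a tag, so we should ask whether the MS2 stem-loops, with coat protein bound, could refold it or cover the TERT site. To erase a tight interaction, they would have to pair with an essential region or sit right against the binding surface. These are short, stable hairpins that fold on their own, and we have put them at one end, leaving all 262 nucleotides uninterrupted. That is the normal three-hybrid arrangement, and nothing here suggests a clash. It might shift signal strength somewhat, but it is unlikely to reverse which fragment binds, and the stem-loops-alone control will reveal any binding to the tag itself.

In YBZ-1, the LexA-MS2 coat protein fusion holds the hybrid RNA upstream of HIS3. Residues 229-580 will bind that RNA and bring in the Gal4 activation domain, so we expect all three spots to grow without histidine and to keep growing as 3-aminotriazole rises, plausibly to several millimolar or beyond, although the exact ceiling depends on expression and affinity.

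Residues 958-1123 will not recruit the activation domain, and those spots will resemble either fragment paired with stem-loops alone. We may see faint growth without inhibitor because HIS3 is leaky, but low concentrations should suppress it. At the higher concentrations, we will see growth only where residues 229-580 are paired with the telomerase RNA.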